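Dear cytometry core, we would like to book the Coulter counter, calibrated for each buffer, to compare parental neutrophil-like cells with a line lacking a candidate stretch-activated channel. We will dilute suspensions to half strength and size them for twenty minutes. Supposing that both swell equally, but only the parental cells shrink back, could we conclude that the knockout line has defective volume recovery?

Dear colleagues, using swelling around a supposed stretch sensor gave us pause, because a crumpled surface can expand with little added strain. Your cell type can nearly double in volume without a measurable rise in tether force, probably through unfolding. The literature is divided, so you would need to check that before any claim that tension opens the channel.

Your proposed conclusion, though, concerns only volume, which the counter measures directly. Whether tension climbs or stays flat, a line that remains swollen while its parent recovers from the same challenge has a recovery defect.

So yes, that conclusion would stand. Bring both lines as planned, and we will record their isotonic baselines, follow the twenty minutes, and report the fraction of the gained volume that each one loses.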